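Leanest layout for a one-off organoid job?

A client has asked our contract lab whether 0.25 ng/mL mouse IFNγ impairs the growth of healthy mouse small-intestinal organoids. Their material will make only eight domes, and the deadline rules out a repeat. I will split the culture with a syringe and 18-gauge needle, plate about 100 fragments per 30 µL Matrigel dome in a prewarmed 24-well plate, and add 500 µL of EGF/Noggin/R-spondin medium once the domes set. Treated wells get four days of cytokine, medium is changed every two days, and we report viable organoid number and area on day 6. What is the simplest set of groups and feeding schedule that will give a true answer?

The assumption most easily taken on trust is that the cytokine will meet healthy organoids. Fragments fresh from a needle are wounded tissue that must reseal and rebuild crypts. Dosing at plating could reduce their establishment, giving a convincing loss of organoids that the client would misread as impaired growth of intact epithelium. Whether 0.25 ng/mL would do this is uncertain, but avoiding it costs nothing. Four days of treatment fit after two days of recovery, and that schedule also leaves no cytokine-free interval in which an effect could fade before scoring.

Uneven seeding is the next concern. About 100 fragments per dome can conceal substantial differences in number and size, enough to obscure a modest effect. Imaging just before treatment lets each dome supply its own baseline. The dome remains the replicate, however many organoids are measured within it.

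The other objections carry less weight. The medium contains no added Wnt, so the organoids still depend on their Paneth cells, and damage to that niche should show. IFNγ can diffuse through a dome this small, and replacement after 48 hours reasonably limits loss of activity. Six days is within a normal passage interval, so overgrown controls are unlikely to erase a difference.

A high-dose positive control would help interpret a null result, but mouse intestinal epithelium is ordinarily responsive to mouse IFNγ, and those domes would weaken the only comparison requested. A dose series has the same drawback.

Run four vehicle and four IFNγ domes, randomly assigned to separate wells. Plate all in cytokine-free medium, then feed with fresh vehicle or 0.25 ng/mL IFNγ medium on days 2 and 4. Image before dosing on day 2, and report day 6 viable number and area against each dome's baseline. I am reasonably confident this will detect substantial impairment in this culture, though a slight effect could escape it.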